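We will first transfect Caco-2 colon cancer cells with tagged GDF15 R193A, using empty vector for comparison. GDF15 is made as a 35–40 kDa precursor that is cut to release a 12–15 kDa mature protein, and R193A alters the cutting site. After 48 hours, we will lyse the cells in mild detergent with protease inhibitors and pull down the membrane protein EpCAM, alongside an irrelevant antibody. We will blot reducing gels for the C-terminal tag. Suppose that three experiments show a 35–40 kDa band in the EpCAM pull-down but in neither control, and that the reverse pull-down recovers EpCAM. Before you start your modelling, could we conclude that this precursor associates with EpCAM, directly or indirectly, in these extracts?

A band at 35–40 kDa is where the uncut precursor should run, allowing for a small tag. The C-terminal tag would also mark mature GDF15, and the mature dimer could approach that region if its disulfide survived. Your reducing gels should separate it into 12–15 kDa monomers, so the assignment is sound.

The antibodies and EpCAM itself could supply misleading bands. Reduced antibody chains run near 50 and 25 kDa, on either side of yours. EpCAM runs at about the same size as the precursor, so cross-reaction with the tag antibody deserves a thought. However, the empty-vector pull-down contains the same antibody and the same endogenous EpCAM, and it shows no band. That rules out both explanations.

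Besides hindering cleavage, R193A makes precursor accumulate, and an abundant, overexpressed protein can be sticky. If it simply clung to beads or immunoglobulin, it should also appear with the irrelevant antibody, which it does not. If the EpCAM antibody happened to recognise GDF15 directly, that would not explain why pulling on GDF15 recovers EpCAM. The mutation and expression level might favour the association, but your statement concerns this precursor in these extracts, so it does not depend on how the native protein behaves.

Mild detergent preserves complexes, but it also mixes the contents of cell compartments and can leave small membrane assemblies intact. The two proteins could therefore meet after lysis, or be held together by other components. That would matter if you claimed direct binding or an interaction in living cells. Your wording already allows both possibilities, and three consistent experiments make a chance carry-over unlikely.

Yes, with those results you could conclude that the tagged GDF15 R193A precursor associates with EpCAM, directly or indirectly, in these Caco-2 extracts. I am confident that the two controls and the reverse pull-down support the claim as you have phrased it, and you can go ahead with the experiment as planned and use that conclusion for the modelling.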